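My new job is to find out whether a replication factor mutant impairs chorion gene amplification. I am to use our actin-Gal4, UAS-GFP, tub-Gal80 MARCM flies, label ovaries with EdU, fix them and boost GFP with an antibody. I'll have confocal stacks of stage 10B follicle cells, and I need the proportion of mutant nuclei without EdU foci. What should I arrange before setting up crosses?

Most people would start by outlining every green cell and calling it mutant. I can't assume that at 10B. Apparently leaky GFP occurs from stage 6 in one set of these stocks, and normal cells with normal foci would make my mutant look mild. Gal4 might outgrow Gal80's control, but that is only a possibility, and our stocks may be unaffected.

The usual cutoff after stage 5 is no use for amplification. I therefore need females lacking only FLP, with the same single Gal80 copy, since two might hide leak. I'll heat-shock, rear, dissect, stain and image both groups alike, and count green cells at each stage.

I'll also prepare a ubi-nuclear RFP cross. Damage can fake RFP loss and remove other staining, so that route needs gentle needle work and no pipetting until fixation. I'll look for twin spots and screen for condensed DNA, diffuse nuclear signal, leftover RFP and dim nurse cells.

If 10B controls are dark while experimental flies show clones, I'll score by GFP. Otherwise I'll use RFP loss.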